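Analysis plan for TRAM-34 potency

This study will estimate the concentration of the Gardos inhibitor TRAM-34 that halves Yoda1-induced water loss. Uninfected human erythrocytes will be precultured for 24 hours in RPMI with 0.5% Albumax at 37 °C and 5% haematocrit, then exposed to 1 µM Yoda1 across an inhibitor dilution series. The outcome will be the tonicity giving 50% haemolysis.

Potency will be assessed at 6 and 24 hours. Yoda1 raises calcium promptly, but needs approximately 6 hours to dehydrate these cultures detectably, leaving no early shift to inhibit.

Each shift will be the time-matched DMSO midpoint minus the treated midpoint. Fractional inhibition will equal 1 − (shift with inhibitor / shift without).

Fresh cells given 1 µM Yoda1 or DMSO for 30 minutes in saline containing 2 mM calcium will validate the stock and assay. Any functional readout will have a simultaneous hydration sample.

We will fit potency only at times when Yoda1 alone clearly lowers the midpoint.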